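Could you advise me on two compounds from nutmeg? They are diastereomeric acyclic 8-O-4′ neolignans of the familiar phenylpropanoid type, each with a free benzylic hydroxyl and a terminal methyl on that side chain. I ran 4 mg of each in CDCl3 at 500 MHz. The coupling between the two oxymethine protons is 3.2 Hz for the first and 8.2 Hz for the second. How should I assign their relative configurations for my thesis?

Assign the first as erythro and the second as threo. The standard ranges are 3–4 Hz and 7–9 Hz respectively, and your values fit them well.

That rule breaks down for acyclic 8-O-4′ stilbene dimers in DMSO-d6, where both isomers couple at roughly 6 Hz and must be sorted by carbon shifts. You measured ordinary neolignans in chloroform, which is exactly where the rule is established, so no second solvent is needed. Report each coupling with its solvent, and state that the configurations are relative.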